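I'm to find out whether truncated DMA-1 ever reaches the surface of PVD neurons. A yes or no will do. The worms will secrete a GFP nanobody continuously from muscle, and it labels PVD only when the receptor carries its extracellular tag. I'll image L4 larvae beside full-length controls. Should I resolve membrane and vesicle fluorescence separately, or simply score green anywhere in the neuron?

Nonspecific uptake is the obvious concern, but labelling requires the tag. What gives me pause is that the label can outstay its target's visit, so the picture includes history. Nanobody travels inward with DMA-1, and internal receptor probably provides much of the signal. That would explain why impaired endocytosis dims this reporter, and it makes brightness a poor guide to surface abundance.

To be misled, though, I'd have to be asking how much is on the surface now. I'm asking whether any ever gets there. Nanobody made in another tissue meets the receptor once it has been exposed, so a green endosome answers my question as well as a green membrane does.

I'll score the whole neuron, using the same settings for truncated and full-length receptor. Clear green above background means yes, and I needn't separate the pools.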